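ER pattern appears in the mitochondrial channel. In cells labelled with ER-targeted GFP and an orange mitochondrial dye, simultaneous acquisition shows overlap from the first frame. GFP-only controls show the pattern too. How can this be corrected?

This is almost certainly GFP emission bleeding into the orange channel, and the best fix is sequential acquisition. GFP has a long emission tail that reaches the orange detection window. Seeing the pattern in GFP-only cells rules out mislocalised dye as its source, and its presence from the first frame argues against photoconversion.

Set up two tracks, one exciting at 488 nm and collecting roughly 500 to 540 nm, and the other exciting at 561 nm and collecting roughly 575 to 630 nm. Make sure the 488 nm light is off during the orange exposure. For live cells on a scanning confocal, switch every line so the organelles barely move between channels. On a camera system, alternate the lasers frame by frame with short exposures.

Check this on the GFP-only cells at your experimental settings. With only 561 nm excitation, the ER pattern should disappear. If it remains, check that the blue excitation really is off and the right filters are in place, then try a fresh field. Image a dye-only dish too, to check the reverse direction and confirm that staining is confined to mitochondria, since overloaded dyes can also label the ER.

If you need simultaneous acquisition for fast events, lower the 488 nm power, choose cells with moderate GFP expression and start the orange window nearer 590 nm, accepting some signal loss. Then correct what remains. In background-subtracted GFP-only images, measure the ratio of orange to green intensity over the ER, and subtract that fraction of the green image from each background-subtracted orange image. Linear unmixing with both single-label controls also works. Either method needs registered, unsaturated images taken at identical settings. A far-red dye such as MitoTracker Deep Red largely avoids the problem.

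The same correction can rescue existing data if the control settings match, but I'd reacquire anything intended for measuring ER-mitochondria contacts, because residual bleed-through looks just like real overlap.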